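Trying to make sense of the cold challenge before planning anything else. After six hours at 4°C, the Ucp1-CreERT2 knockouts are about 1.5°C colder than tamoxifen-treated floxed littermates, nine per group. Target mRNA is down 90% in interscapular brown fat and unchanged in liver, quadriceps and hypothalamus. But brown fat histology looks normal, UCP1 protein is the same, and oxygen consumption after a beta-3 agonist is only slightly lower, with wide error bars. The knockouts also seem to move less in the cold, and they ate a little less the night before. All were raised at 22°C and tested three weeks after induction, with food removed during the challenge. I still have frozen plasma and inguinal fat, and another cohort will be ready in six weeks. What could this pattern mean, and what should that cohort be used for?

Brown fat capacity looks largely preserved, so my best bet is a fuel shortfall exposed by fasting, compounded by eating and moving less. A modest thermogenic defect remains possible, since normal UCP1 and a noisy agonist test don't exclude one.

1. Now, measure plasma glucose, fatty acids, glycerol, ketones and triglycerides. Check inguinal deletion and Ucp1, though beige fat probably contributes little within six hours.

2. Use the cohort for a fed versus fasted cold crossover, a week apart, with matched prior intake, temperature telemetry, activity and calorimetry. Include tamoxifen-treated Cre-only mice, and remove animals below 30°C.

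3. Finish with CL316,243 (1 mg/kg) at thermoneutrality.

Rescue by food points to fuel supply, a weak agonist response to brown fat, and cooling despite both being normalised to shivering, sympathetic drive or heat loss.

Unchanged hypothalamic mRNA doesn't clear the brain, since this driver can recombine in a few choroid plexus cells. Any effect is uncertain, but if your gene is expressed there, dissect the plexus afterwards for recombination PCR.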